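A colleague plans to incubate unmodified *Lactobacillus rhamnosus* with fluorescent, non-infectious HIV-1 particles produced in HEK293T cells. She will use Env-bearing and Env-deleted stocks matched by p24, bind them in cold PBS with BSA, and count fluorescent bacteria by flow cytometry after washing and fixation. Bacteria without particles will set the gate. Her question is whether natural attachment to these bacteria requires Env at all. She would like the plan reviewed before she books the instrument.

The comparison suits her question. Env-deleted particles cause trouble when they are subtracted as background to estimate what a displayed binder captures. On empty-vector *L. rhamnosus*, they label about three times as many cells as Env-bearing particles do, so the subtraction removes real capture. That kind of assay calls for methyl-α-D-mannopyranoside during binding and a background of Env-bearing particles on empty-vector cells.

She has no displayed binder to evaluate. She is asking whether particles can attach without Env, and any sticking by the Env-deleted stock is part of her answer. Adding the sugar would suppress some of the very adhesion she wants to see.

She should report the two percentages side by side, with the no-particle reading for reference. Clear labeling by the Env-deleted stock would show that fluorescent material in it attaches without Env. Labeling confined to the Env-bearing stock would support a requirement for Env. She should book the instrument and run the experiment as written, in sugar-free buffer.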